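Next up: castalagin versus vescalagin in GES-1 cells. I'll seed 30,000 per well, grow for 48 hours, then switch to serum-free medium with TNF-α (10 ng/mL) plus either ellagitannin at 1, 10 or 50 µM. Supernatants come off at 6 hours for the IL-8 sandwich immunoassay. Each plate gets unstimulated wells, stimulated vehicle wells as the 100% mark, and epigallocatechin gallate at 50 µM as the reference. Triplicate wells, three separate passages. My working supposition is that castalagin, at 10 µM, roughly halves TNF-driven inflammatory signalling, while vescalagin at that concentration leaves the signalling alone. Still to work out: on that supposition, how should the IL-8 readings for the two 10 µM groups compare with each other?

Let's trace the path from signalling to the reading. TNF drives new IL-8 production, and six hours is long enough for it to accumulate well above baseline. Halving the signalling should therefore lower secreted IL-8 substantially, though not necessarily by exactly half.

Could the tannins distort the measurement? Both bind proteins, and serum-free medium offers little competing protein, so they might mask IL-8 or interfere with the capture antibody. At 10 µM we have roughly 9 µg/mL. To erase our difference, vescalagin would have to hide about half the IL-8 while castalagin hid almost none. They are closely related, rather rigid epimers, the assay supplies blocking protein, and washing removes free compound before detection. Some shared loss is possible, but such a selective loss is unlikely. Spiking an IL-8 standard into medium with each compound would measure it.

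We might also wonder whether they become the same thing in the well. They differ at just one stereocentre, but that carbon does not equilibrate like an ordinary sugar's anomeric centre. Oxidation is more plausible than extensive interconversion at 37 °C, and our supposition already describes what each does to the cells at this dose.

So we expect the castalagin wells to read clearly lower, with roughly half the TNF-induced IL-8 of the vescalagin wells. Taking unstimulated wells as zero, that puts castalagin near 50% and vescalagin near the 100% vehicle mark. The raw ratio will be a little above one half because both include basal secretion.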